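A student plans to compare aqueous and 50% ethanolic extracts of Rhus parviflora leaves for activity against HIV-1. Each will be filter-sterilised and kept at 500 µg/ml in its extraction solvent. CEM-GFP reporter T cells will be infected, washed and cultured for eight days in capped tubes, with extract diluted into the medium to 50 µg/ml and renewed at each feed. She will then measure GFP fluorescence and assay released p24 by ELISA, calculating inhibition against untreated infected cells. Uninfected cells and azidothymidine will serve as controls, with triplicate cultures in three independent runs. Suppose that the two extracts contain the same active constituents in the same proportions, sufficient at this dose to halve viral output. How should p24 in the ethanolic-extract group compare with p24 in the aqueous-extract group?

Equal doses of the same active constituents should give equal inhibition, provided that nothing else differs between the cultures. Here the solvent also differs. Going from 500 to 50 µg/ml is only a tenfold dilution, so one group receives 10% added water and the other receives 5% ethanol, roughly 0.85 M. The untreated infected reference receives neither, so solvent effects do not cancel.

The water lowers osmolarity and nutrients by about a tenth, which the cells should largely tolerate. The ethanol is much more serious. Cell lines generally tolerate prolonged exposure to a few tenths of a percent, and often suffer at around 1 to 2%. At 5% for eight days, with caps limiting evaporation and each feed restoring the dose, T cells should stop growing and largely die. Few cells would remain to support successive rounds of infection, and any p24 released by their lysis would be small beside the output of a spreading infection. Toxicity from the plant constituents themselves is possible, but it would be shared by both extracts and could not explain a gap.

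The planned controls would miss this, because neither the uninfected cells nor the azidothymidine cultures receive that ethanol. GFP would fall along with p24, appearing to confirm an antiviral effect.

The ethanolic group should therefore give much lower p24, probably near background, while the aqueous group gives about half the untreated value. The difference would reflect ethanol toxicity, with no greater antiviral potency. The student should dry the extracts and redissolve them in the same vehicle, or use much more concentrated stocks, keeping final ethanol at about 0.1 to 0.5% or less in every group. Inhibition should be calculated against vehicle-matched infected cells, with viability measured in parallel. The two extracts should then both give about 50% inhibition.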